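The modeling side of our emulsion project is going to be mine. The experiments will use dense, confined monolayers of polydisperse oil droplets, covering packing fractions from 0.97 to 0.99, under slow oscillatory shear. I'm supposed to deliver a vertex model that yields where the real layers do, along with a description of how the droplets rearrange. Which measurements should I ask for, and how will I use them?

I should fit the neighbor-exchange cutoff to measured yielding. Taking it from Princen's rule, where junctions must touch, would capture the dependence on packing while missing the actual yield elongations. Exchanges look as though they fire earlier than that, but the support is thin, amounting to unquantified images and an inference from fitting.

First, I need the packing fraction φ and number of droplets per area ρ for every movie. Denser layers need more elongation to yield, and any mixtures of adhesive and nonadhesive droplets will compact over the cycles.

Second, I need tracks in quasistatic flow. I'll plot the reversible fraction, the part of the shear accommodated by shape change, against elongation in the shear direction. Its 0.5 crossing defines yield. As a check, that curve and the measured velocities should recover the shapes we see.

Third, I'll vary α in ℓ = α√((1−φ)/ρ), the cutoff distance between junction centers, to match those crossings. I expect about 4, against the classical 2. Other model errors can end up in that number, and I can't assume it predicts fresh data.

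Fourth, I must hold ℓ√ρ below 0.3, where simulations begin to fail. Even α = 2 needs φ above roughly 0.98, and α = 4 works out to about 0.995. Our wettest samples are therefore out of reach, and the rest may match only partly. I'll say so.

Finally, I'll ask for last-frame flat contact lengths, relative to junction width, for a few dozen exchanges. We'll repeat at a much higher frame rate and then at slower flow, looking for where rapid collapse starts. If it starts with the junctions apart, I'll adopt their center spacing at that moment as the physical threshold for that speed. If they touch first at our working speed, I'll keep Princen's rule as the physics and report α as calibration.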